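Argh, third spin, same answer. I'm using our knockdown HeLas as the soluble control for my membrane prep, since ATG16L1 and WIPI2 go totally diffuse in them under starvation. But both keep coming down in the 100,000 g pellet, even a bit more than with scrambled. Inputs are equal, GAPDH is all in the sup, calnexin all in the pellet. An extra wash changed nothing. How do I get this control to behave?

I'd stop treating the knockdown as a soluble control, because your spin is probably right. Diffuse staining only shows that the proteins aren't concentrated in puncta. They could still be spread over the ER or on vesicles too small to resolve, and both would pellet. With clean markers and three matching runs, more washing won't help.

There are three explanations worth separating:

- They remain on dispersed membranes. This is my best bet, and the slight increase could mean that your knockdown allows binding but prevents clustering, phagophore expansion or release.
- They are in large protein assemblies. This is especially plausible for ATG16L1, whose complex with ATG12 and ATG5 can partly sediment in a long spin.
- They aggregate or stick after lysis. Fresh, unfrozen lysate with about 150 mM salt should reduce that.

For a quick distinction, split a resuspended pellet into buffer alone, 1% Triton X-100 and 0.5 M NaCl. Leave for 30 minutes on ice and respin, with scrambled alongside. Release by Triton favors membranes, release by salt alone suggests electrostatic protein interactions, and resistance to both suggests aggregates or detergent-resistant material.

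Flotation is the decisive test. Bring the pellet to 30% iodixanol, overlay with 25% and 5%, and spin at about 200,000 g for three hours. Membrane-bound protein should rise to the upper interface with calnexin, while complexes and aggregates stay low. Load equal proportions of every fraction, since equal protein loading distorts the distribution.

For the prep itself, GAPDH is already your soluble control. For a control that releases these particular proteins, try starving scrambled cells with 1 µM VPS34-IN1 or 200 nM wortmannin for an hour. WIPI2 should shift to the extent that its binding depends on PI3P, although ATG16L1 may move less because it has other membrane contacts. A lipid-binding mutant of WIPI2 is the fallback.

Treat the knockdown with inhibitor too. If both proteins float and the inhibitor releases them, you may have found a block after PI3P-dependent recruitment. Before naming the step, blot for LC3-II in knockdown and scrambled cells, starved as for imaging, with and without bafilomycin. Less LC3-II even with bafilomycin suggests a block after membrane binding but at or before lipidation, while normal levels suggest an assembly defect that spares lipidation.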